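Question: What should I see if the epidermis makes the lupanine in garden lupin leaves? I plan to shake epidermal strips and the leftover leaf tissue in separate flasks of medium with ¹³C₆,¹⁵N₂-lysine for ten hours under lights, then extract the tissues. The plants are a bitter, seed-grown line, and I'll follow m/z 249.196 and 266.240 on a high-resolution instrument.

Best answer: Most people would ask whether natural isotope peaks could swamp the label, but your ions are seventeen mass units apart.

I'd think harder about the long interval between dissection and extraction. Cells removed from an organ can change what they retain, so finding nothing in them needn't mean that they normally make nothing.

You might see almost no labeled lupanine in the strips even if your hypothesis is right. In narrow-leafed lupin, the epidermis makes plenty, but isolated peels are nearly drained of alkaloids in six hours. The reason is unresolved, and your species may differ, so compare unlabeled lupanine in strips before and after shaking.

For the localization itself, let whole detached leaves take up 5 mM label through their petioles. Strip them only at harvest and freeze immediately, using three or more at 0, 6, 10, 18 and 24 hours. Look for an early epidermal lead in both amount and percentage of labeled lupanine, without a matching excess of labeled lysine. Then test the remaining possibility, fast import, by measuring lysine decarboxylase expression in fresh tissues.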